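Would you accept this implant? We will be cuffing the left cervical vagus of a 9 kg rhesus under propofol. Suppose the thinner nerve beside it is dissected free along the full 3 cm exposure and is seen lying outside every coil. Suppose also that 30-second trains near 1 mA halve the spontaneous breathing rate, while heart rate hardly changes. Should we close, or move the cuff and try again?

Breathing reveals engagement of the rhesus left vagus better than heart rate does. Under propofol, a properly placed cuff roughly halves respiratory rate from about 1 mA and leaves the pulse nearly unchanged. Your readings would be exactly what is expected.

Trouble arises when someone cuffs an apparently single nerve without locating the sympathetic trunk. It usually travels next to the vagus and is merged with it in some animals, so both can end up being stimulated. There is slight evidence that this can push heart rate up. In that situation, slow breathing and a steady pulse would not prove the trunk was out, and you would need to trace and separate it.

In your case, that neighbouring nerve has been followed through the whole exposure and seen outside the coils. Direct inspection settles where it lies, and the breathing shows that the vagus responds. Moving the cuff or opening the sheath would only add handling, and you have no need to chase a slower heartbeat with more current. Note the threshold, secure the lead and close.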